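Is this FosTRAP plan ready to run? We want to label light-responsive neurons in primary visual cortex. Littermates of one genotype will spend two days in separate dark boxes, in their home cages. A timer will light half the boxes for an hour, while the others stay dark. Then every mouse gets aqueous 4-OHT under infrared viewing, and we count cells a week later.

Reporter leak is the usual worry, but your matched littermates will show that equally in both groups.

Dosing soon after a stimulus matters when the control undergoes a mock procedure that itself drives the readout. That hides real effects, much as a buffer blank that bursts red cells hides a protein's ability to do so. In formalin experiments, a saline injection activates the central amygdala, so people do better to wait about five hours for that response to fade.

Your design has no such procedure. The timer delivers the stimulus, and the controls sit untouched until the 4-OHT injection that every mouse needs. They already are the drug-only baseline, so waiting would only let your visual response decay. Run it as written, dosing when the hour of light ends.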